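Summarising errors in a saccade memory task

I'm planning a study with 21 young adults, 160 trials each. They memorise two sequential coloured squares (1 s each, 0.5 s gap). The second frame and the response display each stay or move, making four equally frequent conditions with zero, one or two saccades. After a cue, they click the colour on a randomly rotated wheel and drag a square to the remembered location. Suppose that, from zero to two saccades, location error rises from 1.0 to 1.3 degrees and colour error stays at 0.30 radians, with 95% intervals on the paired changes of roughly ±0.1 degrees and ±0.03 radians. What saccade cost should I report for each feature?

A colour wheel measures error continuously, so poorer precision and extra guessing both raise the average. It could hide a cost if performance were near chance or dominated by response noise. However, 0.30 radians (about 17 degrees) is far below the chance level of about 1.57 and well above the error of simply clicking a chosen point. The measure has room to move, and your interval would expose a change much smaller than the one in location.

Report a two-saccade location cost of 0.3 degrees (95% interval roughly 0.2 to 0.4), a 30% increase. For colour, report 0.00 radians (roughly −0.03 to 0.03), meaning no detectable cost, with increases above about 10% unlikely.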